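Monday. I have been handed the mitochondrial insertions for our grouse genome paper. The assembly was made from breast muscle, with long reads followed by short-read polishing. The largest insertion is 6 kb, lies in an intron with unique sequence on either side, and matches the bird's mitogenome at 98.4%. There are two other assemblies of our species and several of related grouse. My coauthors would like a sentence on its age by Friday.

A quick conversion of 1.6% divergence could make this insertion severalfold too young. Muscle is full of mitochondria, and polishing may have written their bases over an old nuclear copy while leaving the flanks perfect. That explanation is unproven and most loci hold up, but I need to know whether this one does.

So I will pull the locus from the other assemblies by its flanks and align each copy to the same doubled mitogenome. Merely finding it there won't do. I need the identities side by side. If they all sit near 98%, I can proceed. If the rest sit near 90%, ours is suspect, and I will rebuild it from raw long reads anchored in the flanks. Failing that, Friday's sentence says "identity unverified, possibly much older than it implies."

If the confirmed copy is recent, I will drop the control region and use (1 − f) × T. Here T is the age of the reconstructed ancestral mitogenome, and f is the share of since-changed sites where the insertion carries the modern base. I will report a range, checked against which relatives have the insertion or a clean empty site.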